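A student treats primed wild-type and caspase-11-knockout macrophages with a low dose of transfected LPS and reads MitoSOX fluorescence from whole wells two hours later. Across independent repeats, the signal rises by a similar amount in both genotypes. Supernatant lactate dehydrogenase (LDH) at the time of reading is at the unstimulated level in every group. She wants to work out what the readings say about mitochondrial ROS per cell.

A hasty verdict that lysis hid a difference would be wrong here. Blank-corrected fluorescence is approximately F = N × s, for N retained cells with signal s each. Dividing by unstimulated wells gives F/F₀ = (N/N₀) × (s/s₀).

When pyroptosis shrinks N in wild type alone, 5 mM glycine is needed to prevent rupture while leaving gasdermin pores active. Her baseline LDH shows negligible rupture, so N/N₀ ≈ 1 and F/F₀ ≈ s/s₀. She can compare ordinary fold changes, whose similarity argues against a large caspase-11 contribution at this dose and time.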